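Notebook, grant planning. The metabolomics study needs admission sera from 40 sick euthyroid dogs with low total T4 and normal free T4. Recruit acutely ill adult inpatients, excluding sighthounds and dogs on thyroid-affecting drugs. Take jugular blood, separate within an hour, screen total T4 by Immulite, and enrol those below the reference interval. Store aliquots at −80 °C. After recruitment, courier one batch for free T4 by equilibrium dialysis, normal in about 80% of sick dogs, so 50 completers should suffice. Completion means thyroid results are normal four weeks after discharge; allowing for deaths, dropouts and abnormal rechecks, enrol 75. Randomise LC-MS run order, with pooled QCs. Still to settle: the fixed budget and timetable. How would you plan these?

Both budget and timetable depend on how many enrolled dogs become usable cases, so let's ask how we could enrol 75, run every assay properly and still fall short of 40.

Storage is an unlikely cause, since promptly separated serum keeps well at −80 °C. Equilibrium dialysis is the appropriate free T4 method in illness, and the exclusions and recheck deal with breed, drugs and true hypothyroidism. Losing a third of enrolments also seems a reasonable allowance.

That leaves the 80%. It describes sick dogs generally, whereas we enrol only those with low total T4. Reduced protein binding can lower total T4 alone, but more severe illness suppresses secretion and lowers both, so dogs with low free T4 will be concentrated in our group. As a rough illustration, take 100 sick dogs, of which 35 to 40 have low total T4. If nearly all 20 with low free T4 are among them, only about 40 to 50% of our recruits qualify. Results differ between laboratories, however, with some finding normal free T4 in nearly all such dogs. Survivors may do somewhat better, but 50 completers could yield only 20 to 25 cases. With one dialysis batch at the end, we would discover this after recruitment had closed.

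At those rough rates, we need 80 to 100 completers, meaning 120 to 150 enrolments and perhaps 400 dogs screened at the upper end.

I would make two changes. First, cost screening, dialysis and follow-up for about 150 enrolments, allowing roughly twice the recruitment time, followed by the last four-week recheck and LC-MS. The metabolomics budget stays at 40 samples plus QCs. Second, send dialysis aliquots monthly, so that we learn the real yield early and stop once 40 dogs are confirmed. I am confident that 80% risks a substantial shortfall, though much less sure of the exact figure that should replace it.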